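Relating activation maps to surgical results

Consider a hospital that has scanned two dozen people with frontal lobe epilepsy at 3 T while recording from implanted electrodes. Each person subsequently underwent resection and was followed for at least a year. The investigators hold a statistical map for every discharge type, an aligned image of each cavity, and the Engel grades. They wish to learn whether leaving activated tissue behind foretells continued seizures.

Each map is made by regressing BOLD signal on discharge timing. The contacts that detect discharges also suppress signal within about 1.75 cm, so the crucial region may be fragmented or ranked second. This may explain why patients often fare well when the top peak stays but a weaker cluster goes.

Threshold positive responses at z > 3.1 and cluster P < 0.01. Retain maps satisfying 0.0813·z1 + 0.6135·(z1 − z2) > 1, where z1 and z2 are the two strongest cluster peaks. Then use Fisher's exact test to compare Engel I–II with III–IV between two groups only: maps whose top peak was resected, and maps with no significant cluster resected. Tabulate everything between them as indeterminate. Forcing those cases into the extremes can reduce a dependable warning of failure to one that is right little more than half the time.

Even removing the peak brings success only about half the time. The evidence is sparse and varies across laboratories, so calculate pooled and unpooled predictive values in your own patients.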